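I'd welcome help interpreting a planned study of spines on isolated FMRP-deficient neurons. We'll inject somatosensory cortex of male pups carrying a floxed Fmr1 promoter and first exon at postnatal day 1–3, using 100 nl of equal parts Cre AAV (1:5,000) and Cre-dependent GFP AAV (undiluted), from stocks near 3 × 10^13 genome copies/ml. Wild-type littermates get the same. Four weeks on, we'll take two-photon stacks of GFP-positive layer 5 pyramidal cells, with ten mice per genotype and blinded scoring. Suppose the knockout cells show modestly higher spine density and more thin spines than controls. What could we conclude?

The interpretation depends on whether green cells have lost FMRP while most of their neighbours retain it. The injection delivers roughly 3 × 10^5 Cre genomes and 1.5 × 10^9 reporter genomes. Since only a small fraction of particles transduce productively, Cre expression should be sparse, leaving the surrounding circuit largely normal.

The main concern is that GFP might appear without Fmr1 deletion, either because the abundant reporter recombines more readily than the chromosome or because some reporter is expressed without Cre. However, dilution chiefly reduces the number of infected cells. Each infected cell still makes Cre for weeks, males have only one allele to delete, and four weeks allows ample time for existing FMRP to decay. Some green cells may retain FMRP, but they would resemble controls and shrink the difference. Such misclassification could undermine a null result, but it would not produce the positive result supposed here. FMRP staining of a few sections would show how much the effect is underestimated.

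A second possibility is that the floxed allele alters spines before recombination, since the controls are wild type. This would require an appreciable loss of Fmr1 expression throughout the animal, which is unlikely for a clean conditional allele with its selection cassette removed. The same staining would check it in GFP-negative neighbours. Effects of the viruses, Cre and GFP are shared by both genotypes.

The reasonable conclusion is that postnatal loss of FMRP in individual layer 5 pyramidal neurons is sufficient to raise spine density modestly and shift spines towards a thin, immature-looking form. Because the surrounding tissue is largely normal, this supports a cell-autonomous, postsynaptic role. Stacks at one age would not distinguish increased formation from reduced pruning, and the result would not exclude additional circuit effects when FMRP is absent throughout the brain.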